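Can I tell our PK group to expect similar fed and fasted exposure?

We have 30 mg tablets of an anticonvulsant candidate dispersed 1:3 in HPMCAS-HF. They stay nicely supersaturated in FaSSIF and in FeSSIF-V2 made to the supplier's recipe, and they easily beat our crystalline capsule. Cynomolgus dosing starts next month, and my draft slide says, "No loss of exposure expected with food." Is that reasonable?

I wouldn't say that yet. Your recipe gives pH 5.8, but fed cynos reportedly run from roughly 5 to 6, and HF release can collapse within that interval. The tablet then sits wet and undissolved while the drug has a chance to crystallize.

Make the same medium at pH 5.0, 5.5, 5.8 and 6.0, and measure crystalline solubility in each. Run tablets and capsules in triplicate at 75 rpm for five hours, with at least twice the drug needed for saturation. Try a gastric presoak separately, and check whatever remains by XRD.

Watch the two lowest pH values. If the tablets get no further than crystalline solubility there, while the capsules behave alike throughout, don't write it off as an artifact. Change your slide to "Food may reduce exposure and greatly delay the peak," particularly if you find crystals.

The precedent is slim and may not apply to a slow crystallizer. Check by dosing both products fed and fasted, sampling through 48 hours with several draws between 8 and 24.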